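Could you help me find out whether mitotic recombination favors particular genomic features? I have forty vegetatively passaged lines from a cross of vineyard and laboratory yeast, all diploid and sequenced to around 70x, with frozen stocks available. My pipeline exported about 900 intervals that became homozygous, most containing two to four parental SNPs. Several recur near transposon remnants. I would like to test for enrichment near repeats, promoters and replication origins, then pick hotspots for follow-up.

First remove intervals supported by fewer than ten consecutive SNPs, going back to the unmerged calls. Alignment errors can make a few linked markers appear homozygous in a diploid despite good depth and unique mapping. Because those errors can recur near repeats, your present list could yield a convincing hotspot map of places that are merely hard to genotype.

Next, check the threshold, for which the evidence is modest. Revive several lines, including some with recurring intervals, and sequence a full four-spore tetrad from each. Genuine homozygosity puts the same allele in all four spores, while 2:2 or 3:1 segregation refutes it. Compute the refuted share for each marker count, and keep the lowest count at and beyond which nothing is refuted. Apply it to all forty lines.

Then exclude deletions by depth and test enrichment by shuffling the accepted intervals among callable positions where they would meet the same marker requirement. Otherwise, SNP-rich regions will look like hotspots.

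Repeat at neighboring thresholds. Pursue a short recurring interval only after spores or Sanger reads confirm it.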